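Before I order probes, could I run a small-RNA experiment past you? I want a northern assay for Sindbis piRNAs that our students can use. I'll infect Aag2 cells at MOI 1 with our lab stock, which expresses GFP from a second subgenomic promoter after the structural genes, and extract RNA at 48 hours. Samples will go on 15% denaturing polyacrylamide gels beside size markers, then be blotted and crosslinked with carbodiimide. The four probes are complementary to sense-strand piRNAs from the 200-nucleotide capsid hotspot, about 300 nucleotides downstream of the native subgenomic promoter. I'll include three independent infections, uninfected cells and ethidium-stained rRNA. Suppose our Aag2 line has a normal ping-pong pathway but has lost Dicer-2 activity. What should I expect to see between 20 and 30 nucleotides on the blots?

Let's follow the RNA from the cell to the membrane. Dicer-2 makes the 21-nucleotide viral siRNAs, whereas PIWI proteins make piRNAs from single-stranded RNA without it. Losing Dicer-2 therefore leaves our piRNA supply intact and may increase it by allowing more replication. The GFP cassette lies downstream of the structural genes, so the capsid hotspot remains in both the genome and the abundant native subgenomic RNA.

Next we should ask what the handling does to these particular molecules. Mature piRNAs carry a 2′-O-methyl group at their 3′ end, which can hamper methods that rely on that end. Carbodiimide mainly attaches small RNAs through the 5′ phosphate, which piRNAs have, leaving the bases available for hybridisation. Urea separates the strands, and ordinary ethidium staining should not appreciably alter transfer or detection. None of these steps would selectively erase our signal, provided extraction retains small RNAs and we use a neutral nylon membrane with amine-free crosslinking buffer.

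Our probes will also recognise fragments of abundant viral sense RNA, especially if stronger replication damages the cells. Could those imitate piRNAs? Random breakdown would give a smear extending well beyond the piRNA range, and many fragments would have 5′ hydroxyl ends that crosslink poorly. With intact rRNA and reasonably healthy cultures, we would expect some background at most, which should not obscure a concentrated hotspot signal.

We should see a clear band or tight cluster at roughly 25–30 nucleotides, probably strongest around 27–29, in all three infections and absent from uninfected cells. It may be as strong as, or stronger than, the signal from ordinary Aag2 cells. There should be essentially no discrete 21-nucleotide band, although these probes may show that band only faintly even with active Dicer-2, so its absence alone would not verify the defect. The probes are reasonable to order as designed.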